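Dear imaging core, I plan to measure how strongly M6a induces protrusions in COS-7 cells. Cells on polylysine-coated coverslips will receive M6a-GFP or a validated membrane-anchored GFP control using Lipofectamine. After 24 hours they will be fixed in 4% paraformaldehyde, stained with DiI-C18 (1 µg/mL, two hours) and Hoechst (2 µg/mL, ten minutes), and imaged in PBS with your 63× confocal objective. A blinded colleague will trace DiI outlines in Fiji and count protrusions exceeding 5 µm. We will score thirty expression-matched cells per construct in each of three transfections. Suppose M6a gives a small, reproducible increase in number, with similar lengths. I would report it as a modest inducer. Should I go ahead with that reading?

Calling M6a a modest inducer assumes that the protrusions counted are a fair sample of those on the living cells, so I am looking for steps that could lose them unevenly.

Polylysine and transfection are shared, and expression is matched. To be counted, though, a protrusion must both survive fixation and take up dye along its length. If M6a produces structures unlike the control's ordinary filopodia, either step could treat the groups differently, and neither has been checked.

Reasoning gets me only that far, since DiI is normally a good membrane stain. What limited experimental evidence from M6a cells suggests is that the induced tubules, which are very narrow and contain little actin, can stain poorly even where the protein's tag shows them clearly. Why this happens, and how much is missed, remain uncertain. Tracing DiI would then shorten or omit the very protrusions you want to measure, making strong induction look modest with little change in length.

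I would withhold that reading and retrace both groups by GFP, which your membrane-anchored control allows, comparing the longest tubules with their DiI outlines. Since paraformaldehyde can also remove protrusions, check some cells from each group by GFP live and after fixation, and use live measurements if counts or lengths drop.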